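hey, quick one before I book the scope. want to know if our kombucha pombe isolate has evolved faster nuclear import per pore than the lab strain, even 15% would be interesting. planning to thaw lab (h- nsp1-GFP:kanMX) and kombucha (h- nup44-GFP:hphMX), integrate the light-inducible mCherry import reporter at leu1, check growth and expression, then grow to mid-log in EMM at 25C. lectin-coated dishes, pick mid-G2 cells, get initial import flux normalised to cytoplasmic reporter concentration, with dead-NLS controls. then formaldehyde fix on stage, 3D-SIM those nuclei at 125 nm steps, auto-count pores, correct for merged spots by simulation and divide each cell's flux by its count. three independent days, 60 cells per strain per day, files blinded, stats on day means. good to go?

Your readout is flux divided by pore count, so anything that shifts either differently between strains competes with that 15%.

On the counting side, pombe nuclei are small, and some pores will sit closer together than SIM can resolve. Still, roughly 100 to 150 pores per nucleus is a workable density, your sections sample it adequately, and you are correcting for merging. Fixing on stage leaves little time for new pores to appear. On the flux side, initial rates limit the contribution of export, concentration normalisation handles expression, and the dead NLS reveals passive entry. Choosing mid-G2 cells limits cell cycle differences.

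What worries me is that the lab strain carries Nsp1-GFP while the isolate carries Nup44-GFP. Counting tagged pores assumes the label is a bystander, but both proteins are FG nucleoporins in the central channel, part of the machinery whose speed you are measuring. GFP on either could alter packing or transport receptor passage, and there is no reason to expect equal effects. Nsp1 also occupies additional sites on the cytoplasmic side, so the strains probably carry different amounts of GFP per pore. If dimmer Nup44 spots are missed more often, the isolate will appear to import faster per pore. Missing roughly 13% of its pores would produce your entire effect.

Your checks would not separate this from evolution. Cells can grow normally with modestly altered import, the dead NLS does not test receptor-mediated transport, and a merging correction does not automatically recover dim spots. Because tag and background always travel together, the bias would repeat on all three days. The different resistance markers are a much smaller concern.

I would make one change before booking: rebuild from untagged parents so that both strains carry the same pore tag, preferably on a scaffold nucleoporin such as Nup37, then run everything else as planned. I can't say how large the present bias is, but I am confident you risk mistaking it for an evolved difference.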